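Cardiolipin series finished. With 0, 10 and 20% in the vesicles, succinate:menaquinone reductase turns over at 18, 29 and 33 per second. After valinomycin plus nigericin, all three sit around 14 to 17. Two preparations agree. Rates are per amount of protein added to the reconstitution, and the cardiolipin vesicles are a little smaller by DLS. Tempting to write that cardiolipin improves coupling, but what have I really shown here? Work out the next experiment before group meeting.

I've shown that cardiolipin raises turnover per protein added, and that the ionophores remove nearly all of the gain. I haven't shown better coupling. If the enzyme were building a gradient that held it back, uncoupling would speed it up. Mine slows down, by about half at 20% cardiolipin.

That direction could make sense for a Bacillus-type dihaem enzyme, where the proton motive force drives uphill menaquinone reduction. But something has to supply that force, such as a quinol reoxidation system or an ion gradient left from preparation. Cardiolipin might preserve that gradient or change the enzyme's response to it. If there is no source, I should suspect direct ionophore inhibition. The similar uncoupled rates argue against incorporation alone explaining it, and the size difference says little.

As a quick control, I'll test valinomycin, nigericin and both against solvent on detergent-solubilised enzyme, where no gradient can form. If they inhibit, I'll uncouple fresh vesicles with a protonophore alone, such as CCCP, once it passes the same test.

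Next, provided valinomycin passes, I'll impose the potential myself, starting with 0 and 20% cardiolipin. I'll load vesicles with 10 mM potassium and dilute into 1, 10 or 100 mM, balanced with choline at identical pH, with about 100 nM valinomycin. That gives roughly −60, 0 and +60 mV inside. External succinate reaches outward-facing enzyme, so positive inside should help. I'll take initial rates in triplicate with any partner pump inactive, and include solvent only, nigericin only and both ionophores at equal potassium.

If both compositions fall on one rising curve of rate against voltage, the original difference probably lay in the gradient they sustained. If cardiolipin is faster at the same voltage, it affects the enzyme or its access to quinone.

Alongside, I'll measure proton leak with trapped pyranine and a pH jump, and normalise to accessible enzyme using protein recovery after flotation and ferricyanide reduction with and without permeabilisation.

For group meeting, the slide can say: "Cardiolipin increases ionophore-sensitive turnover in two preparations; mechanism under test."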